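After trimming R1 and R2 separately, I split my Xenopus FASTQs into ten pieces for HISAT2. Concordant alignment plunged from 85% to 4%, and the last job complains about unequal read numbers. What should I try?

Retrim the raw R1 and R2 files together in paired-end mode. Trimming separately almost certainly removed different reads from each file. HISAT2 pairs reads by their order, so mates are mismatched after the first missing read, and the shortfall shows up in the last chunk.

1. Confirm by comparing read counts in the two trimmed files, and the first few read names in a later pair of chunks. Check the raw counts too, since a mismatch there suggests an incomplete transfer.
2. Give both raw files to fastp, Cutadapt or Trim Galore in one paired run, with a minimum length of about 25 bases. If the raw files are gone, use BBMap's repair.sh on the complete trimmed files and set the singletons aside.
3. Test before splitting, using HISAT2 with -u 1000000. Concordant alignment should return to around 85%.
4. Split with a tool that preserves pairs, such as seqkit split2 with -1, -2 and -p 10. If alignment drops only after this, check that each job receives matching chunks.
5. Realign all ten pieces and discard the old BAMs, including those from the nine jobs that finished without complaint.

Unless your cluster's time limits require it, you can skip splitting altogether. HISAT2 on eight threads usually handles a typical RNA-seq library within an hour or so.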